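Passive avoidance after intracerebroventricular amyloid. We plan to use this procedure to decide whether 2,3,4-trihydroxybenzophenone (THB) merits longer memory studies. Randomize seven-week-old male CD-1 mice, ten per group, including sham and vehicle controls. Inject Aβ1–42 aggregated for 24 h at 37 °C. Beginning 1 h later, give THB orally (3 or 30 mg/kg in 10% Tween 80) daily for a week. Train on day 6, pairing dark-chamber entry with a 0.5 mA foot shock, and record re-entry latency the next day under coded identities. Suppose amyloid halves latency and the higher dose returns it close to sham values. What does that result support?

Re-entry latency reflects memory only if the groups experience a comparable shock and are similarly inclined to move. Sham and vehicle controls account for the injection, gavage and Tween 80, but they do not cancel effects of amyloid or THB themselves, both of which could be acting during training and testing.

Shock sensitivity is one such effect. If amyloid dulled the shock, mice could re-enter sooner with intact memory. However, 0.5 mA is ordinarily well above the detection threshold, so halving latency would probably require substantial sensory loss, which there is little reason to expect six days after this injection. An analgesic action of THB would weaken training and shorten latency, opposing the observed result. To mimic rescue, THB would have to heighten pain or reverse an amyloid-induced numbness. Neither is likely, and noting flinching and vocalization during training would reveal a gross difference.

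Reduced movement is the other candidate, because a sedated or unwell mouse stays in the light without remembering anything. This error runs in the right direction to imitate benefit, but it would have to roughly double latency, and nothing given suggests that degree of impairment at 30 mg/kg. It should also slow the first entry on day 6, before any shock. Similar training latencies, with the same interval after dosing on both days, would make this explanation unconvincing.

The result therefore supports taking THB into longer memory studies, with 30 mg/kg as the working dose. The likeliest reading is that it lessens the amyloid-induced deficit in one-day avoidance memory in young male mice. Because treatment starts an hour after amyloid and continues through testing, the result does not distinguish protection from acute cognitive enhancement, or show reversal of established disease. Delayed dosing, a THB-only group and a task without shock would address those questions in the next study.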